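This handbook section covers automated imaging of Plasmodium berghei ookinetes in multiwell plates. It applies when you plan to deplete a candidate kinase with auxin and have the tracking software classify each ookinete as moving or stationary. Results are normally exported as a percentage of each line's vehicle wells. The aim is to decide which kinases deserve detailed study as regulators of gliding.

Normalizing to each line's vehicle wells sets every baseline to 100%, however impaired it is. In Toxoplasma, a fluorescent degron on CDPK2A can lower baseline gliding and erase the auxin response despite effective depletion. An HA-degron line preserves both. Whether this carries over to ookinetes is unknown.

1. Build new lines with the degron and a short epitope unless tracking requires the tag's fluorescence. This is a precaution, and small tags can have costs too.
2. Confirm depletion by immunoblot, because remaining protein could also explain a flat result.
3. Give the untagged parent its own vehicle and auxin wells on every plate, across at least three biological replicates. These reveal baseline defects and effects of auxin itself.
4. Export raw moving fractions, so that baseline differences stay visible.
5. Keep lines that match the parent uninduced or respond more than it does. Note any low baseline, which may shrink the apparent effect.
6. Mark low, unresponsive lines inconclusive, since they cannot show dispensability. Keep those kinases on the candidate list and rebuild with a short epitope, or use an independent perturbation if one is already present.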